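When you use a Cellular Potts model to study how migration depends on cell density, the trend can hinge on whether cells must stay connected. In 2D Morpheus simulations with PersistentMotion, speed rises with density without a connectivity constraint and falls with one. Simply matching speed curves to experiment could therefore lead you to credit a biological mechanism for a result that one simulation setting reverses.

A likely explanation is that cells fragment and pass through one another, since area and perimeter penalties do not guarantee that their pixels stay connected. However, the constraint might also jam crowded cells by rejecting moves, so a reversal alone does not prove that fragmentation caused the speed-up.

With PersistentMotion in 2D, expect this sensitivity and plan runs with and without ConnectivityConstraint. It is not established for other persistence implementations, other software or 3D, so check those by running your lowest and highest densities with and without the constraint, even if cells look whole. To see whether cells split or cross, view closely spaced frames with each cell coloured separately, and count the pieces per cell, allowing for periodic boundaries.

A speed-up obtained with connectivity already enforced needs no rerun. Look for another explanation, such as neighbour alignment. Real cells can speed up too: in 2D culture, HCC38 breast cancer cells become faster and more persistent with density, whereas Hs578T cells barely change.

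Compare persistence with experiment as well. Unconstrained PersistentMotion cells gain speed with density without gaining persistence, so they fail to match HCC38. One way to measure both is to discard equilibration, take speed over 50 Monte Carlo steps, and fit φ·exp(−τ/τp) to the directional autocorrelation, omitting lag zero. Inspect the fit before trusting the persistence time τp. Local streams do not validate a model, because models with the wrong density dependence also form them.

Enforcing connectivity does not make PersistentMotion match HCC38. A pseudopod model qualitatively reproduces the rise in both speed and persistence with suitable parameters, and needs both pulling and tip adhesion to do so.

Before interpreting a speed-up from unconstrained PersistentMotion, or from any model that proves sensitive to the constraint, repeat the whole density series with connectivity enforced and nothing else changed, confirming that isolated cells still migrate. Keep a speed-up that survives, and report one that vanishes as dependent on the connectivity setting.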